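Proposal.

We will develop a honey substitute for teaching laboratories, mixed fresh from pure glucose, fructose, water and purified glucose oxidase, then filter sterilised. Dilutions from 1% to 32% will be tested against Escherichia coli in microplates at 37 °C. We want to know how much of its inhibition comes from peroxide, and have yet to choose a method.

Review.

Readers may worry about contaminants, but filtration deals with those. The natural method is to destroy peroxide with catalase and take the difference. Such differences are inflated whenever the reagent also disarms a second inhibitor. In manuka honey, catalase can shorten the lag imposed by methylglyoxal, so peroxide appears more important than it is unless methylglyoxal is tested separately.

This recipe, however, includes no methylglyoxal, and fresh, unheated sugars supply no meaningful amount. That second inhibitor is missing.

I recommend ordinary subtraction. Run each dilution with and without catalase, keeping the usual broth, catalase-only and sugar-only wells. Follow growth for 24 hours, compare delays or minimum inhibitory concentrations, and report what catalase removes as peroxide activity.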